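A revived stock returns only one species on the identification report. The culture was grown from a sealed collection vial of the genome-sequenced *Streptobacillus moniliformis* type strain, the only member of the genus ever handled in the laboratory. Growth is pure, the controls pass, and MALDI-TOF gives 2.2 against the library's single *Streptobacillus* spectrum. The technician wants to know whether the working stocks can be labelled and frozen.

Reports like this arise because the software can offer only species for which it holds spectra. With one entry for the genus, one convincing hit is expected.

For an unknown isolate, that hit would establish only the genus. A close sister species missing from the library can score 2.0 or more and pass diagnostic PCRs, even though distant relatives score poorly. Evidence for this is limited and differs among laboratories, so challenge your library with a confirmed close relative before using it to name unknowns.

This culture, however, came from the authenticated type strain, and the laboratory has no sister species with which to confuse it. The run is a check for contamination or a vial mix-up, and it has passed.

Compare the vial number with its certificate, record the score and passage number, and freeze the stocks as *S. moniliformis*. No further sequencing is needed.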